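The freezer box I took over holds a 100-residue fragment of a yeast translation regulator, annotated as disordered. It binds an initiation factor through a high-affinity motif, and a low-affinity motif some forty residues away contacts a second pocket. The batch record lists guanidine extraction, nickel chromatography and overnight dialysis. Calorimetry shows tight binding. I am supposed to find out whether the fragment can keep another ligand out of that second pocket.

What catches my eye is guanidine in the history of a fragment with two unequal, separated motifs. Despite the annotation, some local structure may let them bind simultaneously, and a night of dialysis need not rebuild it. Tight binding by calorimetry cannot settle this, since the stronger motif may supply most of the affinity.

I will remake the fragment by cold lysozyme lysis, with no denaturant or heating at any stage. The same goes for two controls, one without the weak motif and one with a disabled anchor.

Then I will follow displacement of a second-pocket probe by fluorescence polarization, after measuring its affinity for this batch of initiation factor. A fitted competition constant close to the calorimetric dissociation constant, together with weaker binding by the deletion, would support cooperation. A far larger competition constant would mean the fragment often attaches without filling the pocket.

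The precedent is slim, and a truly flexible connection should survive guanidine. I will therefore confirm the old stock's intact mass and test it beside the native batch before trusting or discarding it.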